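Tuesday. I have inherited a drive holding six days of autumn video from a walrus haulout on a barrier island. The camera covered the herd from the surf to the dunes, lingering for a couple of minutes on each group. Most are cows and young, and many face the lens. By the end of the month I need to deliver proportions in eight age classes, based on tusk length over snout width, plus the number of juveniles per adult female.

Ordinarily I would grab one decent frame per walrus, but that would make this herd look too young. A raised chin shrinks the visible tusk by the cosine of its tilt, and I won't reliably spot that without adjacent frames. A cow whose ratio is really 0.68 would measure 0.62 at 25 degrees, miss the 0.65 cutoff and count as a juvenile.

So most of my time must go into choosing views. I'll draw animals randomly from surf to dunes, watch 40 seconds before and after each selection, and measure when the tusk is closest to a right angle with my sightline. I mustn't stop just because the first view pleases me.

Unmeasurable animals get a visual call of 0–2, 3–5 or 6+ where possible, or I'll disproportionately lose youngsters.

I expect frame choice to alter roughly one fine assignment in three, but only one broad assignment in twenty. Those figures are too shaky to correct with. I'll score a subset from both first and best frames, then combine whichever classes prove unstable.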